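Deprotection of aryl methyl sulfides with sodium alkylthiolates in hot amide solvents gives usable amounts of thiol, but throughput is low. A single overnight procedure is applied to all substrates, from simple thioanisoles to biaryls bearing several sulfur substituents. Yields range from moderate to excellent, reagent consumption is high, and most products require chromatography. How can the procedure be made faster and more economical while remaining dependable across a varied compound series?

Replace the universal overnight run with two or three standard conditions, charging reagent per methyl group and stopping on conversion. Simple substrates are probably being overheated, while multiple cleavages slow as negative charge accumulates.

- For simple or electron-poor thioanisoles, start with 1.5 to 2 equivalents at 0.5 to 1 M in DMF at 140 °C, checking at 30 minutes and two hours.
- For hindered, electron-rich or multiply substituted compounds, try 2 to 2.5 equivalents per methyl in NMP at 160 to 180 °C. Top up only those that stall.
- Treat any 2,2′-bis(methylthio)biaryls separately, since hot thiolate can expel one sulfur and close them to dibenzothiophenes. Not all may do this, so try shorter, cooler runs and check by MS for a loss of 62 from the starting mass, rather than 28 (dithiol) or 30 (disulfide).
- Use dry, fresh thiolate and degassed solvent, since large excesses often compensate for degraded reagent. Sodium dodecanethiolate, made from the thiol and sodium tert-butoxide, is cheap and less smelly. Avoid sodium hydride in DMF, which can run away.
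- Replace columns with extraction. Dilute into degassed aqueous base, wash out neutral material, then acidify. This works best with volatile alkanethiols, since dodecanethiol lingers, and it won't remove partly deprotected thiols.

Establish the conditions with time courses on three representative substrates, using an internal standard and treating aliquots with TCEP so that disulfides don't confuse the result. High assay yield with low recovery points to the workup.

For small batches of substrates that can't cyclise, microwave heating in NMP at 180 to 200 °C for 10 to 30 minutes is worth screening. Keep the overnight method for stubborn cases.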